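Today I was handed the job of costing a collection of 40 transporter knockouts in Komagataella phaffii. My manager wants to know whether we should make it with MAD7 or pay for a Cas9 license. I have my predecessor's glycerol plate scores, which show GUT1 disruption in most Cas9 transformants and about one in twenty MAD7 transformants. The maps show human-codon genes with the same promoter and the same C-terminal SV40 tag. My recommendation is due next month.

A disruption frequency reflects the whole construct, including the signal that carries the nuclease into the nucleus. These matching maps look fair, but SV40 works for Cas9 and can handicap MAD7 more than tenfold in this yeast. If I use these scores, I may be pricing a fixable defect.

I therefore need MAD7 with one C-terminal localization signal from the host's Set7 protein. I will compare both signals on our gene and on a second human-codon version, since the coding sequence matters too. I will not rely on host optimization, which can suppress both editing and transformant yield. The case for Set7 is thinly tested, so I will transform twice, record yields and score 40–70 random colonies per construct.

GUT1 alone cannot price 40 genes. I will try the winner on several transporters with two guides each, obtain frameshift frequencies p by sequencing, and budget ln(0.05)/ln(1−p) colonies per target for 95% confidence, plus redesigns for outright failures. I still expect Cas9 to reach considerably more genes, but this will give me the right cost to weigh against its license.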